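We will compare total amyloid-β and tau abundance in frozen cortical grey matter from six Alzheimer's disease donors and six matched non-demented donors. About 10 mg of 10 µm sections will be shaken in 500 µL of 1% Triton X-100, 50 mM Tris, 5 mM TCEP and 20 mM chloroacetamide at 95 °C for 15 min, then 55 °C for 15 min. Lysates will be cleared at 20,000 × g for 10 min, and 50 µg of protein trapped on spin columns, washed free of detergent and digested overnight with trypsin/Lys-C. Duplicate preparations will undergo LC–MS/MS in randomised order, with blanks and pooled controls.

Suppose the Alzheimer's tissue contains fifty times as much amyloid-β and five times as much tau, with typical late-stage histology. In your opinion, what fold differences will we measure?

The decisive detail is the use of Triton X-100 before a clearing spin. Plaque amyloid-β and tangle tau are insoluble in non-ionic detergent. Brief heating may release some material, but will not reliably dissolve the fibrils, and TCEP does not break their β-sheet packing. Plaque cores and tangles will largely pellet at 20,000 × g.

This loss does not cancel between groups. Control tau is mostly soluble, whereas most of the excess of both proteins in Alzheimer's tissue is aggregated. Duplicates and pooled controls could look excellent while the disease difference is discarded.

I would expect differences far below the true ones: as rough estimates, a few-fold to tenfold for amyloid-β, if it is quantifiable in controls, and little change to twofold for tau.

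To measure totals, homogenise in about 5% SDS with sonication, then dissolve the remaining pellet in 70–90% formic acid. Dry off the acid and recombine the fractions before digestion, or measure both and sum them per milligram of tissue.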